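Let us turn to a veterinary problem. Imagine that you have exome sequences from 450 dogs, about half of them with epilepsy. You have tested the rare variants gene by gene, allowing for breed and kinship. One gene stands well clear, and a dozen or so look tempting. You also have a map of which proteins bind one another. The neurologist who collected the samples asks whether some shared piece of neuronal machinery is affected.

We can approach that with HotNet2, which places heat on genes and lets it spread along the map. Now, very little heat travels, so a gene that starts cold generally stays out of the answer. Think of the program as a sieve. What you pour in matters most.

Pour in only the significant genes, and you learn little beyond the original test, if the software runs at all. Pour in fifty or a hundred, and innocent genes link up by chance until they can outnumber the real ones in your output. Hunting for a bend in the local false discovery rate curve can land you at either extreme.

So write this down. Adjust all the p-values by Benjamini–Hochberg, and keep mapped genes below 0.5. Yes, I mean one half. Usually that leaves fewer than twenty, and then you take the best twenty mapped genes, significant or otherwise. Each receives minus log p, and all others receive nothing.

That floor rests on simulated human data. For our dogs, shuffle the diagnoses, respecting breed and kinship, and repeat everything, including selection, to see what chance produces.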